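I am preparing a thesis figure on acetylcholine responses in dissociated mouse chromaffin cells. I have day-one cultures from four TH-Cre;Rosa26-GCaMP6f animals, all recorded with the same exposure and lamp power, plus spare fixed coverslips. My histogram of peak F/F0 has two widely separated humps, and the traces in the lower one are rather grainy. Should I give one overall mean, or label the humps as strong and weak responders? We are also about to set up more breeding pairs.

Either choice could mislead, because the humps may reflect how much indicator the cells contain. Labeling with this driver can be patchy despite the Rosa26 locus.

Start by recovering each cell's background-subtracted baseline and plotting its peak ratio against that. Then compare rise time, half-width and bleaching. If your grainy cells are faint and fade but keep normal timing, weak expression is the leading suspect. High resting calcium would instead make them bright. Equal baselines or different timing would justify looking at physiology.

Normalization probably fails because the cell's own fluorescence stays in F0. The measured ratio is 1 + (R − 1) × p, where R is the true fold change and p is GCaMP's share of the baseline. With p = 0.1, an elevenfold rise reads as twofold. That mechanism has not been tested directly, so stain your spare coverslips for GFP and tyrosine hydroxylase to see whether expression varies.

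In the figure, group cells by high or low basal GCaMP fluorescence, each with its own count, amplitude and kinetics. For breeding, consider Sox10-Cre, which tends to label more evenly. It also marks glia, so verify identity if you move to slices.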